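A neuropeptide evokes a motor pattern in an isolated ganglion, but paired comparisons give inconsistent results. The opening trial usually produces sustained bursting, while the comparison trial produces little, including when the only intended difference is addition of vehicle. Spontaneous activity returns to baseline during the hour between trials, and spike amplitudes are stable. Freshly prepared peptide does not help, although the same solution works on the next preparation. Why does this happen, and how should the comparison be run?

The likeliest cause is long-lasting desensitization from the first application. Peptide receptors can remain uncoupled or internalized for hours, so spontaneous activity can recover well before responsiveness does. The vehicle result points to trial order, while stable spikes and success in the next preparation argue against general deterioration or bad peptide.

Run the comparison between preparations, giving each ganglion one peptide exposure after randomly assigned treatment or vehicle. Counterbalancing alone would only dilute a real difference with weak second trials. Match concentration, duration and time since dissection, interleave the groups, and score a predefined measure blind. Six to eight per group is a reasonable start, refined using the variability of your existing first trials.

The main alternative is that responsiveness declines with time in isolation. To check, leave a few ganglia untreated until the usual second trial time. A full response implicates prior exposure, whereas a weak one means you should test earlier.

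If pairing is essential, try a one to two minute application near the half-maximal concentration, followed by a wash of two hours or more. Recovery can vary with peptide, dose and delivery, so confirm that two applications of your strongest condition give matching responses. Judge this by the motor pattern itself, since the peptide may still produce its other effects when that pattern fails. Then counterbalance the order, provided the treatment washes out. If the responses never match, stay with single exposures.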